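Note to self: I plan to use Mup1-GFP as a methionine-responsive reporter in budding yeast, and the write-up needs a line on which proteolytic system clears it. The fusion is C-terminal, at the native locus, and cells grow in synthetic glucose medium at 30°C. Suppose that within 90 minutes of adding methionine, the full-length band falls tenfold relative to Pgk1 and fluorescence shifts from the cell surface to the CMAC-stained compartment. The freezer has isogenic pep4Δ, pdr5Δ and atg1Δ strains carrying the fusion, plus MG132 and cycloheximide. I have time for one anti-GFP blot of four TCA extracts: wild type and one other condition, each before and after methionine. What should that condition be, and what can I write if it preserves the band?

Two observations are in hand: the full-length band falls, and fluorescence moves into the compartment that CMAC marks, the vacuole. The images show where GFP arrives, but GFP resists vacuolar digestion and can glow after Mup1 has gone. The band reports whether the fusion is still intact, wherever it sits. Your spare condition should connect that destination to the cleavage.

Could the band fall without proteolysis? Methionine represses MUP1 expression, but 90 minutes allows roughly one doubling, far short of a tenfold dilution. Cycloheximide would therefore add little, and it can itself provoke transporter endocytosis. Cleavage during extraction is also unlikely, since TCA rapidly inactivates proteases.

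MG132 in pdr5Δ is tempting because Mup1 is ubiquitinated. At the plasma membrane, however, ubiquitin serves as a sorting signal. Proteasome inhibition can drain free ubiquitin and slow that sorting, so a preserved band would not identify the protease. The atg1Δ strain tests autophagy, which endocytosis and multivesicular body sorting do not require, so I would expect it to resemble wild type.

That leaves pep4Δ, which removes proteinase A and prevents normal activation of several other vacuolar proteases. The fusion should still reach the vacuole but remain largely intact. A higher starting level in the mutant will not fool you, because each strain has its own untreated lane. Free GFP should also accumulate in wild type and be scarce in the mutant.

Run wild type and pep4Δ, each before and 90 minutes after methionine. Warm the samples gently, since boiling can aggregate transporters, and keep the region near 27 kDa on the blot to see free GFP. If the band is preserved, write, “Methionine-induced degradation of Mup1-GFP depends on Pep4-mediated vacuolar proteolysis.” That names the system without claiming that Pep4 makes the cut itself or establishing the delivery route. I strongly expect this result, and together with your imaging it would support that sentence well.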